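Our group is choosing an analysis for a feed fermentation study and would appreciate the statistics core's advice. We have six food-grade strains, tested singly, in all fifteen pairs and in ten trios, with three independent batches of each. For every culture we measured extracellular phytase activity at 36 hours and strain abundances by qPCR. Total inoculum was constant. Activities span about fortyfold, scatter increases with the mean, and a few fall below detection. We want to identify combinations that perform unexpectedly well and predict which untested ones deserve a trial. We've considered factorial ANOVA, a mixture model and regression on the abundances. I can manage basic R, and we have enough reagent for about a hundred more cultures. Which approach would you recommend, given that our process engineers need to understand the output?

I recommend the mixture model, because constant total inoculum makes this a mixture design, and its terms read simply as strain contributions and pair bonuses.

1. Fit a quadratic Scheffé model to log activity, using inoculum proportions plus batch. In R, survival::survreg handles nondetects as left-censored.
2. Flag combinations that beat their best member. Before claiming synergy, also compare with their members' summed single-strain activities (on the original scale), since secretion can plateau with density, letting a diluted strain contribute fully. Give engineers ranked fold improvements with intervals.
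3. Check that singles and pairs predict your ten trios, then refit everything and rank untested blends.
4. Spend about 30 cultures on the remaining trios, 45 on promising ratios or larger blends, and 25 on confirmation and controls.

Factorial ANOVA confounds presence with dose. Abundances help explain winners but are unavailable for untested blends. Your strains may or may not plateau, so before scaling by abundance, measure each alone at several final densities and sum those curves at the blend's abundances.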